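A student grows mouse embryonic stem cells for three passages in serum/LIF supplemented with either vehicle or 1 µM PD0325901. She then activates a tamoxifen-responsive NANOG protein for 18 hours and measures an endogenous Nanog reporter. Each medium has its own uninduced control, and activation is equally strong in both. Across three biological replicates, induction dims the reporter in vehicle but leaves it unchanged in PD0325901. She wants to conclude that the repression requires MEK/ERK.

**1. When can a medium containing a MEK inhibitor mislead in such a test?**

Trouble arises when it also contains the GSK3 inhibitor CHIR99021, as 2i does. With CHIR present, phosphorylated ERK (pERK) can return from about 8 hours after feeding despite 1 µM PD0325901. A slow response may then persist and be wrongly called ERK-independent.

**2. Does that concern apply to her cultures?**

It does not, because her cells never received CHIR. PD0325901 alone in serum/LIF is expected to hold pERK down through 24 hours, which covers her assay. Her matched controls account for the different baselines, and equal activation rules out weak induction as the explanation.

**3. How should she finish the analysis?**

She should go ahead with the ordinary comparison. For each replicate and medium, she subtracts background from the reporter medians and calculates 1 − (induced/uninduced). Repression that is present in vehicle and lost with the inhibitor supports her conclusion. Findings on pERK suppression vary between laboratories, so she should include the routine pERK and total ERK blot to show that the drug worked over her 18 hours.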